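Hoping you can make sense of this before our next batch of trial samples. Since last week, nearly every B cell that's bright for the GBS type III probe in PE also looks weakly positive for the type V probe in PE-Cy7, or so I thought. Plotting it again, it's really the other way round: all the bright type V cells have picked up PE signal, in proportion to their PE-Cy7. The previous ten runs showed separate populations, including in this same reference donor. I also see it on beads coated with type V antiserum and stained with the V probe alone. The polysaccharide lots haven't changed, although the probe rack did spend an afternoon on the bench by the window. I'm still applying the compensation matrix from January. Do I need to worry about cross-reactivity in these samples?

Cross-reactivity is very unlikely. Your PE-Cy7 has almost certainly degraded in the light, so it emits more in the PE channel than January's matrix corrects for. The beads clinch it, because they show PE signal with no type III probe present.

Make a new type V probe with fresh streptavidin PE-Cy7, and check the other probes from that rack. Keep them dark at 4°C, and run single-stain controls with the actual probes for every batch. Confirm that the reference donor's populations separate again before thawing trial samples.

Affected runs may be recoverable by recompensating with beads stained with the damaged probe, ideally acquired at the time on the same settings. Flag those runs, and repeat any where dim type III cells remain obscured.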